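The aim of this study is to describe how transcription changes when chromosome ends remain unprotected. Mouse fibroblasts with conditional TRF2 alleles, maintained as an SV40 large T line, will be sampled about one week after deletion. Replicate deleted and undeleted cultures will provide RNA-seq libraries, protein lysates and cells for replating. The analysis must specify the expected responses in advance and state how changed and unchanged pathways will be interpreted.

The usual first move would be to regard the line as lacking p53 and omit that pathway from the hypotheses. This risks overlooking a leading response, since large T only inhibits p53 and prolonged uncapping can induce its targets anyway.

Provided Trp53 is intact, we therefore predict growth arrest and clear increases in Cdkn1a and the p53 target set. We also predict higher Mdm2. Prior evidence is sparse, so we specify no effect sizes.

Sample quality will be judged by declining TRF2 and RAP1, with colony assays to reveal escaping cells. The primary analysis will rank genes by signed test statistic and assess Hallmark p53 and senescence enrichment. Because Cdkn1a is not specific to p53, we will seek support from Mdm2 and Gdf15, and estimate magnitudes by qPCR against undeleted cultures.

No null result will be attributed to large T before this analysis is complete. If targets rise, unchanged pathways will be reported as unchanged despite that induction. Where feasible, they will be retested in primary cells, because partial dampening remains possible.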